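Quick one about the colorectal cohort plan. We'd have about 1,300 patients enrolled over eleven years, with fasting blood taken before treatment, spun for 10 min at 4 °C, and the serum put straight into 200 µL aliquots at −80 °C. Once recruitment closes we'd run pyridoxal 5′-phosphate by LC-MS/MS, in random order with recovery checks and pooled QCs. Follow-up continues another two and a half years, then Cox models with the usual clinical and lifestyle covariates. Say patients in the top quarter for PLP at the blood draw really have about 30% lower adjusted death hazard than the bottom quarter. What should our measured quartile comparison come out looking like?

You'd expect an adjusted hazard ratio near 0.70 for the top versus bottom quartile, perhaps slightly closer to 1 because assay error misplaces a few patients near the cut points.

The thing that could undo that is storage time, since your earliest samples will be eleven years older than your latest. If PLP decayed substantially, early recruits would drift into the low quartile, bringing any survival differences of their treatment era with them. But the loss would have to be large enough to reshuffle patients whose levels naturally differ severalfold. PLP is mainly vulnerable to light and warm handling, and keeps well in serum spun cold and promptly aliquoted at −80 °C. Any slow loss should be small beside that spread, and your random run order keeps assay drift from tracking enrolment date.

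So the straightforward expectation holds, and you should see roughly 30% lower hazard in the top quartile. Precision depends on events: with, say, 400 deaths overall, an estimate of 0.70 would have a 95% interval of roughly 0.53 to 0.93.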